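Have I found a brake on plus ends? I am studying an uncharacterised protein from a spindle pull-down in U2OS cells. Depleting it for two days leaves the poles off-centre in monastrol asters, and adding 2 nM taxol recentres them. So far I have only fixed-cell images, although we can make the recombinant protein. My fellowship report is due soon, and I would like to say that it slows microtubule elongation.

Best answer: It might do the opposite. Taxol can also recentre asters in cells missing an assembly-promoting factor, so for now report an effect on spindle microtubule dynamics of unknown direction.

Start by giving depleted and control U2OS cells an hour on ice. Fix some immediately and others at intervals after rewarming, then compare prometaphase spindle volumes. Sluggish regrowth would argue against your brake.

Meanwhile, try 1 µM recombinant protein with 2.5–5 µM tubulin and 1 mM GTP at 37 °C, reading turbidity at 340 nm. Microscopically confirmed filaments, where buffer and BSA yield none, indicate promotion. Inhibition will only show at tubulin levels where those controls assemble. Also see whether the protein keeps more polymer pelletable after 30 minutes of chilling.

Trust the direction that your cells and purified protein share. Before writing "slows elongation", track EB3 comets during mitosis, since even losing a promoter could indirectly accelerate individual ends.

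The evidence behind this concern is modest and results differ among labs, so verify it in U2OS yourself.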